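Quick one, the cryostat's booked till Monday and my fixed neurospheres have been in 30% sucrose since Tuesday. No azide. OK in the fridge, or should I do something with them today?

They'll be fine in the fridge until Monday. Fixed neurospheres keep well for a week in 30% sucrose at 4°C, even without azide, so just keep the tube tightly capped. If you have azide handy, adding it to 0.02% guards against growth should the booking slip.

If you'd like a head start, you can embed them today. Remove as much sucrose as possible, let them sit in OCT for 20 to 30 minutes, freeze on dry ice and store sealed at −80°C. Mark their position on the mould, as they're hard to see once frozen, and give the block half an hour in the cryostat before cutting.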